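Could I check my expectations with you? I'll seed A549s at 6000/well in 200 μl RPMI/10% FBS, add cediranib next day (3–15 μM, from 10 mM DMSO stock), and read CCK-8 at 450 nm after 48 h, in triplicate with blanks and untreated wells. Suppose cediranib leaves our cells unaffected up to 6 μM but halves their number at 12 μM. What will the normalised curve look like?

CCK-8 relies on living cells reducing WST-8 to a soluble orange formazan, so blank-subtracted absorbance roughly tracks viable cell number, provided the signal stays in the linear range. Dividing by the blank-subtracted untreated wells sets those at 100%.

Your DMSO rises with dose, so could it account for some of the drop? From a 10 mM stock, 6 μM brings 0.06%, 12 μM brings 0.12% and 15 μM brings 0.15%. A549s generally tolerate around 0.5% for 48 h with little effect, so those amounts won't noticeably change the curve, let alone halve the cell number.

I'd therefore expect a shoulder near 100% at 3 and 6 μM, followed by a fairly steep fall to about 50% at 12 μM. If you include 9 μM, it should lie in between, roughly 70–85%, and 15 μM will probably be lower again, roughly 30–40%, though those two are estimates. You'll see the upper part of a sigmoid, probably without a bottom plateau, with an IC50 of about 12 μM.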